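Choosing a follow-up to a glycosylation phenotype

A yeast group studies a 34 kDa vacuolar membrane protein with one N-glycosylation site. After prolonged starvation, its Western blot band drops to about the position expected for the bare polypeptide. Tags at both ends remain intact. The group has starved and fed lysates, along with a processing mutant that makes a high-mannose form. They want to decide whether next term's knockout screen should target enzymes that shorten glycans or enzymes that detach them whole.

The choice depends on whether any sugar remains, and a predicted mass cannot settle that. First establish what the blot resolves. Endo H leaves one GlcNAc, whereas PNGase F removes the entire glycan. Although that residue adds only 0.2 kDa, it can visibly slow a membrane protein of this size, because migration also reflects shape, charge and SDS binding.

Denature the mutant lysate and divide it into untreated, Endo H and PNGase F portions. Add nonionic detergent before PNGase F, which SDS inhibits, and digest completely. Load them in that order, followed by the starved sample, aiming for thin, equally intense bands.

If the Endo H product reproducibly runs above the PNGase F product, compare the starved band with both. Alignment with the lower standard favours whole-glycan removal, while a higher position favours trimming. If the standards merge, the blot cannot choose the screen.

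Evidence for this resolution is limited, and PNGase F's conversion of asparagine to aspartate may itself alter mobility. Confirm the assignment by mass spectrometry before committing a term's work.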